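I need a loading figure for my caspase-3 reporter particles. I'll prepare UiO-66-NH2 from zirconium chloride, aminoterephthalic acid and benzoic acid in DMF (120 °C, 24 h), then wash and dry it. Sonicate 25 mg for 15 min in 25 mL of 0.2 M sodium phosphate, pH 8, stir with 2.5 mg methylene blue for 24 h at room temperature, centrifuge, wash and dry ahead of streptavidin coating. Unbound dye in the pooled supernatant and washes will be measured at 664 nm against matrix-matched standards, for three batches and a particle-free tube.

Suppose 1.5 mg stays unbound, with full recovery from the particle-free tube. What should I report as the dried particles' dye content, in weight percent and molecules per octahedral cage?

By difference, 1.0 mg of dye leaves solution. If the solid were still 25 mg of intact UiO-66-NH2, that would be 3.8% of the loaded mass. It would also be about 3.1 µmol of dye to 14 µmol of Zr6 nodes, or roughly 0.2 molecules per octahedral cage. Full recovery from the particle-free tube rules out appreciable dye decay or loss to the walls, and matched standards support the absorbance reading. None of those controls, however, shows that the framework survives loading.

That is the weak step. Phosphate binds zirconium much more strongly than carboxylate does and displaces the linkers, especially at mildly alkaline pH. You have 5 mmol of phosphate against roughly 0.085 mmol of zirconium, about a sixtyfold excess, with sonication and a full day to react. Much weaker phosphate buffers attack this framework within hours, so extensive or complete destruction is the expected outcome. Aminoterephthalate, about 60% of the original mass, will dissolve, leaving amorphous zirconium phosphate and hydrous oxide.

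You could easily miss this. The residue still pellets, and its negative surface can bind cationic methylene blue, so all three batches could give a reproducible blue powder. The released linker absorbs near 330 nm and is invisible at 664 nm.

I would therefore report neither 3.8% nor a cage occupancy. The data support only 1.0 mg of dye retained per 25 mg of starting material. The weight percentage is 100 times 1.0 mg divided by the actual dried product mass in milligrams, which must be weighed because linker has left and phosphate and sodium have entered. Molecules per cage has no meaning once the cages are gone. Powder diffraction and the supernatant's ultraviolet spectrum should confirm the damage. For intact particles, load from water or ethanol, verify crystallinity and remeasure uptake, keeping phosphate out of the streptavidin coating and storage buffers too.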